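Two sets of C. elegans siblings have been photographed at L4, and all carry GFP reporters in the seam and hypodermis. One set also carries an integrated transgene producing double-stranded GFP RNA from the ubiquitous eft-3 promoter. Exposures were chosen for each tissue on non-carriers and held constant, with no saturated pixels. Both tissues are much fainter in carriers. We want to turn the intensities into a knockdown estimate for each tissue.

The eft-3 promoter is active in both tissues, so each makes its own silencing RNA. The straightforward reading, that both are knocked down, is right.

A measured intensity I consists of background B plus a term proportional to the amount of GFP, giving I = B + cG. Fixed settings make c the same for carriers and non-carriers within a tissue. Subtracting background and dividing cancels c, so knockdown = 1 − (carrier I − B) / (non-carrier I − B).

Expecting loss in both tissues becomes unsafe when only one produces the RNA. An intron-spaced hairpin under dpy-7syn1, which lacks native dpy-7's weak activity in dividing seam cells, can silence the hypodermis and leave the seam bright despite working systemic RNAi. That rests on limited evidence, and spread varies among labs' reports, so check both reporters if you ever use such a driver.

Here, nothing depends on RNA moving between cells. Apply the formula to each animal and tissue, using the non-carrier mean as the reference, and report the two distributions.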